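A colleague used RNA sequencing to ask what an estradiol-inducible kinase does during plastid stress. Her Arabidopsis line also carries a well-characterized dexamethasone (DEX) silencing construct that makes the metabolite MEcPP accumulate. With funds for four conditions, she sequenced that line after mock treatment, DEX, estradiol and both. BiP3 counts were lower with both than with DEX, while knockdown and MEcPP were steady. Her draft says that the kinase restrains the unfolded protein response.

These libraries cannot support that sentence. Estradiol can lower MEcPP-driven BiP3 expression in plants without any estradiol-responsive XVE construct, leaving knockdown and MEcPP intact. The silencing-only parent given both inducers deserved funding before either unstressed condition.

She should sequence both lines together, all on DEX, with estradiol or its vehicle. The genotype × estradiol interaction then estimates the kinase's contribution: estradiol's log2 fold change in the kinase line minus that in the parent. Evidence for suppression covers few markers, so her parental libraries must show which other genes respond.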